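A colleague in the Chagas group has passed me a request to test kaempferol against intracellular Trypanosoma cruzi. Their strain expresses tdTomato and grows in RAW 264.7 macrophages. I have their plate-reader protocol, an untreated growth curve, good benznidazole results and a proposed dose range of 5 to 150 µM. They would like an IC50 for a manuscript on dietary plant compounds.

Normally I would wash, subtract blanks and fit the red signal, but that assumes the remaining light comes from parasites. Flavonol aglycones can leave persistent red background in macrophages at tens of micromolar, masking inhibition. Kaempferol belongs to that class. I lack direct evidence for this pairing, so I will check it while basing the IC50 on microscopy.

I will treat parallel chamber slides, fix and Giemsa-stain them, and count amastigotes in 200–500 macrophages per culture under oil. My index is percent infected × mean amastigotes per infected cell. I will fit inhibition, 100 × (1 − treated index/vehicle index), by nonlinear regression.

Every plate dose also gets treated, washed, uninfected cells. A dose is usable only if their background stays within vehicle variation and infected-well signal is not climbing with dose. Any fluorescence IC50 needs usable, background-corrected points on both sides of 50%.

Benznidazole should match across readouts, though that cannot clear kaempferol. I will also report CC50/IC50 from equal exposures, because host damage can resemble antiparasitic activity.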